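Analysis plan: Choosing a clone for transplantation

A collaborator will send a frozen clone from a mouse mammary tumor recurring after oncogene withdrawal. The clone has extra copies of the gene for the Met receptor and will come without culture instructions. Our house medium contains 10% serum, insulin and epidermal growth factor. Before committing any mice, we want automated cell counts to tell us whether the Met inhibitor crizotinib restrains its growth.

The usual approach would compare drug with solvent in house medium, but that assumes amplified Met needs no ligand. One amplified line from this kind of tumor stalls in such medium. It grows when given the ligand, hepatocyte growth factor (HGF), and crizotinib suppresses that growth. If our clone is alike, a two-group assay could make us discard a sensitive model. Not every lab gets the same result, so we will measure the clone's requirement.

We will thaw into media with and without HGF. For the assay, cells will be washed free of HGF, plated in replicate and counted at baseline. Half the wells will receive 250 ng/mL HGF. Within each half, wells will receive either 500 nM crizotinib or solvent. At 72 hours we will compute doublings as log2(final count/baseline count), always comparing the drug with its matching solvent group.

If both solvent groups stall, we will correct the culture first. If they grow equally, house medium will suffice. If HGF simply boosts growth, both comparisons will count. If only supplemented cells grow, we will retain HGF and select or reject the clone on its response there.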